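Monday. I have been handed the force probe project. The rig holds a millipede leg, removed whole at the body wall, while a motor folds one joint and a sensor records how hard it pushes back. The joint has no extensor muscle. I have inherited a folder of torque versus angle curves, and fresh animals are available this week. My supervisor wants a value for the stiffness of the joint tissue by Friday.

I could fit the slopes today, but what was pushing on the sensor? These legs still have their coxae. If that basal segment narrows enough to hold hemolymph in, the motor is squeezing a nearly closed bag of fluid. I would be calling that pressure tissue stiffness, and it could be most of the signal. What I need above all is the same joint measured before and after the fluid has a way out.

I will kill the animals with ethyl acetate vapor, since ethanol fixation shortens muscles, and work in buffered saline. After looking at each coxal opening, I will record torque and film a free release at every stage, keeping the bends alike.

1. I will test the leg on the body, with and without raised trunk pressure.
2. I will detach it with the coxa intact and number the repeated bends. A fading response could mean leakage, while a strong one only tells me the trunk is unnecessary.
3. I will remove the coxa. If torque collapses and a split-second return now takes seconds, pressure inside the leg is the likely source.
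4. I will cut both neighboring segments at mid-length and keep glue out of the ends. Brisk reopening here would support elasticity.
5. If it does reopen, I will cut the ventral membrane and spare the dorsal hinge. Losing the response would implicate that membrane.

The stiffness I hand over will be the slope from step 4. The inherited curves get labeled as whole-leg resistance, probably including local pressure.

The evidence for fluid trapping is thin and qualitative, and my cuts could weaken tissue too. To check, I should measure torque across angles at controlled internal pressures. I cannot get force shares from return times, or rule out that a walking animal also uses trunk pressure and ground contact.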